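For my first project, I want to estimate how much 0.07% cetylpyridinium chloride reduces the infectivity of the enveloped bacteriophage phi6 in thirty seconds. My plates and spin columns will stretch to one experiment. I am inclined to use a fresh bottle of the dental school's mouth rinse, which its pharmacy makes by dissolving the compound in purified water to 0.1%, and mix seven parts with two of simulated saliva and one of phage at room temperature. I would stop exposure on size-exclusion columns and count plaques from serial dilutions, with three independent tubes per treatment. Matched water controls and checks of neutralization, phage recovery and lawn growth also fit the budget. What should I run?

Seven parts of 0.1% in ten gives 0.07%, so the mixture delivers the concentration I want. With a commercial rinse I would worry that alcohol, flavour oils or other surfactants were doing some of the killing, but this bottle contains only the compound and water. My water control is therefore a true vehicle control, and buying pure powder would gain me little. Simulated saliva may bind some of the compound, but that is part of the condition I am testing, and 0.07% is the nominal dose.

The most serious risk is that exposure continues beyond thirty seconds. Cetylpyridinium can form micelles at this concentration, and some could pass through a column with the phage, exaggerating the effect. I cannot be sure how well my columns will retain it, but the neutralization check addresses exactly this: a small, known phage inoculum in eluate from a phage-free rinse mixture should survive as well as it does in control eluate over my handling time. Loss of phi6 on the resin could also resemble killing, but the recovery check measures that, and the water controls pass through columns too. The lawn check covers residual compound harming the host.

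An enveloped phage may well fall below detection at this dose. That would not waste my one experiment, since the control titre and the lowest valid dilution would still give a minimum reduction. Three independent tubes are enough for a first estimate, though they describe only this bottle and phage stock on one day.

I will run it as planned, with three rinse tubes, three water tubes and the checks already budgeted, timing each exposure from phage addition to the start of the spin. Provided the checks pass, I will report the difference in mean log titre with its uncertainty, or a lower bound if no plaques appear.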